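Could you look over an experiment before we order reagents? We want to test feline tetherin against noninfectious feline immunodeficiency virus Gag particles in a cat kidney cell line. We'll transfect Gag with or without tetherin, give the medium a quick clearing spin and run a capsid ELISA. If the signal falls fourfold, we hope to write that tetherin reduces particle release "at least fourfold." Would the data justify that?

They would justify "fourfold less supernatant antigen." The assay detects free capsid too, so that value is neither a particle ratio nor a guaranteed minimum.

For HIV-1 with and without Vpu in HeLa cells, about 5–8-fold in medium can be about 20-fold in pellets. Results differ between labs, and for your particles this is a risk to check.

Clear the media at 800 g for 8 minutes, save inputs, and pellet equal volumes at 23,000 g for three hours. Assay input, pellet and remainder together in matched buffer. Confirm that the pellet and remainder amounts sum to the input, and fix recovery or interference if they don't.

Calculate f = pellet capsid / input capsid. With ratios as control over tetherin, pellet ratio = medium ratio × f(control) / f(tetherin). A more pelletable tetherin sample would put you below fourfold. Also measure cell-associated capsid to compare total production, since unequal transfection shifts both ratios.

Drop "at least," and report both ratios with recovery if they differ.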